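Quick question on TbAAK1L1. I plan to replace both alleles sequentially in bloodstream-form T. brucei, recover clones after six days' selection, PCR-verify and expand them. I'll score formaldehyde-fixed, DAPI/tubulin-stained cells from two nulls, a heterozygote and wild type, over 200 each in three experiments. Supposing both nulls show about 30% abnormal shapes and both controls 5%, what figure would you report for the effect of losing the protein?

The subtraction gives me 25 percentage points, so what I need to decide is whether I can attribute that to losing TbAAK1L1.

My first thought is how long these cells have lived without it. Bloodstream forms double roughly every six to eight hours, so six days allows about twenty generations, fewer if the nulls grow slowly, with more during expansion. Could the shapes come from secondary changes acquired in that time? To explain the result, such changes would have to arise in both nulls, produce similar frequencies and spare the heterozygote, which has also been through transfection, selection and cloning. That seems unlikely. Selection also favours cells that divide well, so compensation would more plausibly soften a shape defect than create one. The immediate effect of depletion could therefore differ, but nothing here suggests a large shift, and the stable null phenotype is what this design measures. If the nulls share a heterozygous parent, scoring that parent also checks for an inherited defect.

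I also wonder about fixation, since formaldehyde and drying onto slides can distort trypanosomes. But the controls get the same handling and sit at 5%, which caps the general background well below 30%. With at least 600 cells per line, counting error on the difference is roughly four points either way at 95% confidence, also far smaller than the effect.

I'd report that deleting TbAAK1L1 raises abnormal morphology from about 5% to about 30%, an increase of 25 percentage points or roughly sixfold, in two established null clones, with no detectable effect of losing one allele. I'd show each clone separately and take the final interval from the three experiments. An add-back would strengthen the attribution, and inducible depletion would address how early the defect appears, but I wouldn't adjust or withhold the figure.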